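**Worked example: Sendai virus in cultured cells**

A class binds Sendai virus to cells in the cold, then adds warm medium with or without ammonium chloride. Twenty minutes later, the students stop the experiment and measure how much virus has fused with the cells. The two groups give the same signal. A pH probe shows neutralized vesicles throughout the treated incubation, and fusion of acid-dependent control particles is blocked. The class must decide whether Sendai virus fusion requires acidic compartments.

An unchanged result with this inhibitor deserves caution when the drug has been present for hours before the step of interest. Final yield can then be normal even though a fresh dose during exponential growth would inhibit, and several starting times are needed before drawing a negative conclusion.

Here, the drug arrives as fusion begins, and the measurement ends twenty minutes later. The step is therefore challenged acutely, with no long prior exposure. The probe confirms that vesicles stayed neutralized over that interval, and the control particles show that the assay can detect a block. Additions later in the growth cycle would come after the event being measured.

Analyze the data in the ordinary way. Subtract the background from samples kept cold, divide the treated signal by the untreated signal for each replicate, and report the mean with its confidence interval. A narrow interval around one supports the conclusion that fusion in these cells does not require acidic compartments. This fits the virus's ability to fuse at the cell surface at neutral pH.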